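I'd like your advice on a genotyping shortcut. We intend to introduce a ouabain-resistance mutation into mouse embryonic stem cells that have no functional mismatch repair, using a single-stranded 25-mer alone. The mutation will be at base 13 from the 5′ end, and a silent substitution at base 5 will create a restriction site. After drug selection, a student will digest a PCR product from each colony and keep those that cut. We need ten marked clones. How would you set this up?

A quick digest would score most of your real mutants as unedited. With this layout, expect only about one selected colony in ten to acquire the silent site. The oligo is cut internally, on the 3′ side of base 5, so the resistance mutation goes in without it. Here is what I would do.

Design the oligo with a locked nucleic acid (LNA) at base 13 and three phosphorothioates, at linkages 5–6, 6–7 and 7–8. That protection can bring the marked share to around nine in ten. Be exact about it, as a block running from base 8 to base 11 gets you only about half.

Don't settle for protecting the 5′ end. Phosphorothioates there do nothing for retention. An acridine or LNA there gives a fuller plate, with nearly the same proportion of colonies missing your site.

Order the same oligo without phosphorothioates too. I expect the protection to help at your gene, but I'd want to see it do so before handing the screen to a student. Transfect both versions into the same batch of cells, plate known numbers, select, and count the colonies per cell plated.

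Sequence about 20 colonies from each version, reading both bases. Use sequencing for this round, since an uncut PCR product cannot distinguish a mutant that lost the site from an unedited survivor. Colonies with the mutation at base 13 and the original base 5 show the loss directly.

Then multiply each version's marked share by its colony yield. Protection can improve the share without increasing the number of marked clones, and you need ten.

If the plain oligo already brings the site along, keep it. If the protected one clearly raises the marked share and yields your ten, use that, and let the student screen by digest from then on.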